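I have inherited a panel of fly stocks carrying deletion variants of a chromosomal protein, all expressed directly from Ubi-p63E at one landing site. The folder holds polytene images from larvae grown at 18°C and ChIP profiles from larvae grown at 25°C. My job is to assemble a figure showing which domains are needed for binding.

The images and profiles come from different incubators, so I cannot assume they reflect equal doses. My GAL4/UAS instincts say colder means less, but Ubi-p63E can give more protein at 18°C. A weak binder might therefore look healthy on spreads. That expectation rests only on MSL1 with MSL2 at 86Fb, so I need to check these stocks.

My priority is to repeat the decisive spreads at 25°C, with the full-length control at matching copy number.

I will also grow each key genotype at both temperatures and blot the assayed sex, stage and tissue, probing for the protein and its partners alongside wild type. Using twofold dilutions, I will quantify each band, normalize it to the loading control, and divide the 18°C value by the 25°C value to get R. If independent rearings put the confidence interval for log R above zero, the imaged larvae probably had extra protein. If R is about one, I will look elsewhere for any disagreement. No domain gets labeled dispensable from the cool spreads alone.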